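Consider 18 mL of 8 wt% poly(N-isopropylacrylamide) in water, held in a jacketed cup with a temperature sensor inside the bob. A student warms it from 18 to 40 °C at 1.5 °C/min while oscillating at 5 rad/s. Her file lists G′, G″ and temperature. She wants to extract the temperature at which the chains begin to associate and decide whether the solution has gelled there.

Start with the path of the heat. Let the jacket temperature be J = T₀ + βt, where β is the heating rate. A body with lag time τ approximately obeys dT/dt = (J − T)/τ. On a steady ramp, dT/dt = β, so T = J − βτ.

Give the liquid and sensor their own effective lags and subtract:

T(reading) − T(liquid) ≈ β[τ(liquid) − τ(sensor)].

Expecting fast ramps to read high ignores the second lag. A sensor heated through the liquid may be the slower of the two. If it trailed by 40 seconds, her onset would read 1 °C low.

The error vanishes as β approaches zero. She should therefore run fresh portions at 0.2, 0.5, 1 and 2 °C/min, plot onset against β, and take the slow-rate plateau. The sensor explanation is untested and laboratories report mixed behavior, so she should verify the sign with an immersed thermocouple.

Finally, clusters can raise G′ before a network or cloudiness appears. Her upturn is thus a pre-gel onset. Gelation lies where isothermal sweeps give the same tan δ at every frequency.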